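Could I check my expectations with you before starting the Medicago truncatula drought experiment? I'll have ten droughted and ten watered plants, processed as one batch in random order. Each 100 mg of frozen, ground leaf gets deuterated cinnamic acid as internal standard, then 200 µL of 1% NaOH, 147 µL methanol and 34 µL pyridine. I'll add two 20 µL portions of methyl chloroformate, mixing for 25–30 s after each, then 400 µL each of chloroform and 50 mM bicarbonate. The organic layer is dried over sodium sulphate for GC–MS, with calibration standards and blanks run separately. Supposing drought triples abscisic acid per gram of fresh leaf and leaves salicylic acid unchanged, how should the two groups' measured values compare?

Methyl chloroformate works quickly in this kind of aqueous mixture. The hydroxide keeps the acids ionised, pyridine catalyses the reaction and takes up the acid released, and the carboxyl groups become methyl esters. Salicylic acid's phenol also becomes a methyl carbonate. The products then move into chloroform, which effectively ends the reaction.

So I'd ask whether differences in alkalinity or timing could shift the yield enough to matter. You have about 50 µmol of hydroxide, 420 µmol of pyridine and 520 µmol of chloroformate per tube. A 100 mg leaf sample brings very roughly 5–20 µmol of organic and amino acids. Even if drought adds several micromoles of proline and other solutes, that is small beside the total base and reagent, so both groups should react under much the same conditions.

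As for timing, most of the reaction happens within seconds, and the second addition pushes it further. Mixing for 25 rather than 30 seconds should make little difference. The deuterated cinnamic acid will correct for volume losses and much of any shared variation in esterification, although it won't track the phenol reaction exactly. To create a false group difference, the remaining error would have to follow treatment, and with one batch in random order, handling differences will just add some scatter. Any constant difference in recovery between leaf extracts and standards would affect the absolute concentrations but cancel when you divide one group by the other.

Your droughted plants should therefore read about three times the watered ones for abscisic acid per gram of fresh leaf, provided the watered level is above your quantification limit, and salicylic acid should read about the same in both. Ten plants per group should show a threefold change clearly against ordinary plant-to-plant variation.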